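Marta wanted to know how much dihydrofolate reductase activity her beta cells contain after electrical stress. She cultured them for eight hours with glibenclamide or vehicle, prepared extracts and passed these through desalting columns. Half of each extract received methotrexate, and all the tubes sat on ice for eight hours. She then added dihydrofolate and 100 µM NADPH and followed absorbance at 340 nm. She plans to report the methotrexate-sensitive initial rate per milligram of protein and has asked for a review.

Rejecting this assay because of its long methotrexate exposure would discard a sound measurement. Such exposure is a concern when living beta cells receive the drug throughout their stress. It can inhibit NAD kinase and may prevent the NADP+ pool from expanding, which would hide the folate contribution to oxidant recovery. In that setting, methotrexate belongs in the final hour only.

Marta's cells, however, finished adapting before they met the inhibitor. Desalting then removed the free nucleotides that NAD kinase needs, and she supplied the same amount of NADPH to every reaction. There is no growing pool for methotrexate to suppress.

She should proceed as planned. Fit the initial linear fall in absorbance, subtract the rate in the matching methotrexate tube, and convert the difference using the combined extinction coefficient for NADPH and dihydrofolate consumption. Divide by the amount of protein, then compare stressed and unstressed extracts across independent cultures. The result describes enzyme activity in an extract, which is what she set out to measure.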